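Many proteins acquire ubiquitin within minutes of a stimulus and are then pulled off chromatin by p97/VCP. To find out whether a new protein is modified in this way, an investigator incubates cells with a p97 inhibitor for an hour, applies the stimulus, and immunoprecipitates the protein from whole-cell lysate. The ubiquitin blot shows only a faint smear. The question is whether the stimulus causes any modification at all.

Repeat the experiment without the inhibitor before answering. Pretreatment can strongly suppress a burst of ubiquitylation, probably because ubiquitin becomes locked in older conjugates before the stimulus arrives. This loss can outweigh any trapping, so a protein may accumulate on chromatin while carrying less ubiquitin. Proteasome inhibitors pose the same risk.

1. Harvest over a short time course, such as 5, 15 and 30 minutes, to locate the peak.
2. Lyse under denaturing conditions, and include a nuclease digestion to recover chromatin-bound protein.
3. Pair every treatment with unstimulated cells. Divide the ubiquitin signal by the recovered target signal, then normalize to unstimulated vehicle.
4. If a drug is necessary, compare pretreatment with addition at or after stimulation. Late addition is untested, so keep it only if it outperforms vehicle.

Findings differ among laboratories, and depletion remains an inference. Check your own cells by measuring a second induced substrate, and ideally free ubiquitin, with and without pretreatment. A fall in both supports a general shortage.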